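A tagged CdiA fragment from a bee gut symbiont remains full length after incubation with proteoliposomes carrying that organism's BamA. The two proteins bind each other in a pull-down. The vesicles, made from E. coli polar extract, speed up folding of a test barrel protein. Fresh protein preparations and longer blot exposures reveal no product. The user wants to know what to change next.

**Likely cause:** The lipid may be blocking CdiA. Successful barrel folding does not rule this out, since CdiA appears to insert itself after docking, without BamA's gating action.

**Remedy:** Reconstitute BamA in DMPC and repeat for four hours at a constant 25 °C, alongside empty DMPC vesicles. Expect modest background, perhaps a tenth cleaved, and much more with receptor. Avoid starting with unsaturated or longer-chain PC, which can abolish cleavage. These preferences are established for only one pair, so confirm them by comparing chain lengths and headgroups with and without your BamA.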